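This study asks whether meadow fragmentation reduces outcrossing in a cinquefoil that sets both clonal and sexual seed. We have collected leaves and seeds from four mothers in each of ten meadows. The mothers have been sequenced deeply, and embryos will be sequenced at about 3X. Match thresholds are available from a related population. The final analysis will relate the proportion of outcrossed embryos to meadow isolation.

Each mother's baseline will be measured before any outcrossing rate is estimated. Some genotypes disagree with their own DNA at shallow depth, even when ploidy and protocol match those of relatives. If they cluster in certain meadows, borrowed thresholds could create or conceal an isolation effect.

Two independent libraries per mother will accompany the embryos at 3X, along with known clonal and sexual controls. We will score confident biallelic SNPs with at least 10–12 reads, one per kilobase, requiring 50 maternal homozygous and 50 heterozygous sites.

Replicate scores will be inspected by mother, and low groups modeled separately. Fifth-percentile quantile regression, testing coverage and control type, will set both cutoffs. Where known clones are lacking, the heterozygous cutoff will drop by the fifth-percentile gap between ordinary replicates and known clones.

Embryos failing both cutoffs will count as outcrossed, and those failing only the homozygous cutoff as possibly outcrossed. Recalibration can still miss clones, so unusual families will undergo seed flow cytometry. We will fit the isolation model with and without those families.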